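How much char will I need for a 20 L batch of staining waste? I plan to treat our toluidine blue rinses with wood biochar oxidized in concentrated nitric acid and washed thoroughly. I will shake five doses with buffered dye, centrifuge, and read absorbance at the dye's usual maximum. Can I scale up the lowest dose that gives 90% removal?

Validate that percentage first. Even washed, such char can brown the liquid, understating removal, and red-shift the dye's band, overstating it. A blank corrects only the brown.

Shake char in dye-free buffer under assay conditions, centrifuge, and confirm the pH. Add known dye to half the liquid, keeping half as the blank. Compare blank-subtracted spectra of this mixture and your test supernatant with dye in buffer. Scale up only if all measurable bands match in position and shape and the added dye reads correctly. Otherwise, choose no dose from these readings.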